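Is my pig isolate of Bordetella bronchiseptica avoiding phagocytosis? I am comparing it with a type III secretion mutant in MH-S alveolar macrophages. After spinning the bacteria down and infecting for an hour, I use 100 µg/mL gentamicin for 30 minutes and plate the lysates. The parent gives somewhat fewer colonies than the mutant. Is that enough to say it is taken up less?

You can't tell yet, because two errors could be pulling on those counts.

The first is incomplete killing. Half an hour may demand ten times your concentration, or about 1 mg/mL. With perhaps a thousand bacteria recovered from inside cells per ten million added, even a trace of living surface bacteria can swamp the comparison. The required dose is poorly characterized, so measure it for parent and mutant. Expose a full inoculum to twofold steps from 0.25 to 2 mg/mL for 30 minutes at 37 °C without macrophages. Wash, plate the lot, and pick the lowest step at which colonies are consistently absent.

The second is cell damage. Your parent is probably the more cytotoxic strain, and spinning makes that worse. Necrotic macrophages let antibiotic reach their contents, which mimics avoidance of phagocytosis.

Redo the hour's infection at about 100 bacteria per cell with no spin, followed by your new dose. Before lysis, confirm that lactate dehydrogenase release matches uninfected wells, reducing the inoculum if necessary. Back up any remaining gap with microscopy that distinguishes bound from ingested bacteria.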